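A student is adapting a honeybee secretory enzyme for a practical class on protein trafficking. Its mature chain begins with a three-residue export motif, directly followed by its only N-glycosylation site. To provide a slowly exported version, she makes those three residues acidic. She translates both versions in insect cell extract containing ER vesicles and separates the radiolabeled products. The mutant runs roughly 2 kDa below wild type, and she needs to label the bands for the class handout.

**Why can she not label both bands as glycoprotein?**

An intact sequon does not guarantee a glycan. Acidic residues between the cleavage site and sequon can prevent glycosylation while preserving cleavage, lowering the band by 2–3 kDa. Wild type can be glycosylated despite co-translational receptor binding next door. Charge can also alter mobility, so the shift alone settles nothing.

**Which samples will identify the band?**

She should change the acceptor asparagine to glutamine in wild type, the acidic mutant and a cleavage-blocked construct. She runs these beside the originals on a long gel, with and without proteinase K, and reads only protected bands. She also digests both originals with Endo H. These checks are necessary because findings vary between labs, and not every acidic mutant loses its glycan.

**How should she read the outcome?**

The mutant is cleaved but unglycosylated if it matches both cleavable glutamine standards and stays still while Endo H lowers wild type. It is glycosylated if it runs above its own glutamine version and drops on digestion. If the cleavable standards differ, the blocked construct helps distinguish signal retention from charge effects.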